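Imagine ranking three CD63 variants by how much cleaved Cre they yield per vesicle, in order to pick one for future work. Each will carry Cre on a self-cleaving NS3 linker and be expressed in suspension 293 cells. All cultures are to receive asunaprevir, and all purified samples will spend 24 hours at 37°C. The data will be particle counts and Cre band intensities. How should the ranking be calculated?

Every culture receives the inhibitor, so the ranking would rest on cleavage after isolation. Consider how the band arises: cleaved Cre per vesicle equals total Cre per vesicle multiplied by the fraction cut. With ordinary CD63, asunaprevir leaves that fraction near zero, and warming adds nothing appreciable. You would risk ranking background. Drug-free production gives a real cleaved band alongside residual fusion.

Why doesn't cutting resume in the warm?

The reason is unknown. Retained inhibitor cannot explain it all, since vesicles that never met the drug also stall. Drug-free loading may work because cleavage is slow enough for fusion to reach forming vesicles, but cutting might instead occur during isolation or lysis.

The score needs neither explanation. For each variant, divide the background-subtracted 38 kDa signal by the particles loaded, using one unsaturated blot. Because the anchors are altered, check each with and without drug, before and after warming. Unless a treatment increases cleaved Cre, choose the variant that scores highest when drug-free and unwarmed.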